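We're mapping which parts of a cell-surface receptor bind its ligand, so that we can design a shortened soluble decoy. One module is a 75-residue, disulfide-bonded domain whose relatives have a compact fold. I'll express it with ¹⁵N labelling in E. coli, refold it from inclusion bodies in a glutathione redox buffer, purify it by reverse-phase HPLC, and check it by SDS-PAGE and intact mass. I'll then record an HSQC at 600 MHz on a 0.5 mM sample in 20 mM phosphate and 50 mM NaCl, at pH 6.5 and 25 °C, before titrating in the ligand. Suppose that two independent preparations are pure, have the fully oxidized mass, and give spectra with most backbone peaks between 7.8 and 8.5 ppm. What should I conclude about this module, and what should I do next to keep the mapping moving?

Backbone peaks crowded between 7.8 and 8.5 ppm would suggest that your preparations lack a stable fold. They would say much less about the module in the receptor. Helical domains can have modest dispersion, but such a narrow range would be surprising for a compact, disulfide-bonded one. Concentration could change that reading, however, so it is worth asking which peaks would survive if the protein aggregated at 0.5 mM. Rigid, folded regions would tumble slowly and disappear, while floppy ends and loops would still give central peaks. A folded module could thus look disordered, and your purity checks would not normally detect the noncovalent association responsible.

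Draw no conclusion about the fold until you have tested this. See whether the backbone count falls well short of roughly seventy, remembering that overlap also lowers it. Then dilute an aliquot to around 20 μM, acquire for much longer and inspect low contours, with a mild detergent such as CHAPS as the next thing to try. Light scattering on the original sample gives an independent check of size. Recovered dispersion would point to a folded but sticky domain, while a complete, sharp, persistently clustered set would justify examining the disulfides. Keep mapping by titrating unlabelled module into labelled ligand without detergent, since binding to aggregates may show as fading peaks.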